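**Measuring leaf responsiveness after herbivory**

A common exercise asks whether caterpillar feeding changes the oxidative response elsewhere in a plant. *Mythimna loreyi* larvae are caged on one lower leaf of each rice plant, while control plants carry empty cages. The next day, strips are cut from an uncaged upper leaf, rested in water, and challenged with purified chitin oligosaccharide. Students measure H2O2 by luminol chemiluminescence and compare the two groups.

First consider what enters the assay tube. When crude caterpillar secretions are added to leaf strips, they suppress luminol light and can obscure a burst, so they need dialysis. Here the larvae never touched the sampled leaf, and the stimulus is purified chitin. No secretions reach the reaction, and the ordinary procedure applies.

Read the samples before elicitation and at intervals afterward, including water-treated strips from both groups. Convert counts with a peroxide standard curve, subtract starting values, and compare the chitin responses, treating each plant as one replicate.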